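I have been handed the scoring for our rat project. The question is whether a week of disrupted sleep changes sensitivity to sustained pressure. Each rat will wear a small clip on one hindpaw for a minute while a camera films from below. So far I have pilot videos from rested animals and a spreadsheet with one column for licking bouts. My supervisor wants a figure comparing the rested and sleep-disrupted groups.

A licking count comes from an animal dividing one minute among several responses. A rat in more pain might shake its paw so much that it licks less, and my single column would call that relief.

So I need three main outcomes, fixed now: shaking time during the pinch, licking during the pinch, and licking after release. I will film an unstimulated baseline, the clip minute, and five further minutes, checking that rested pilots settle within that window. Marking every episode's start and end will give me seconds and bouts.

If sleep-disrupted rats shake more and keep licking after rested rats have stopped, I will report a heightened response, even with fewer bouts under the clip. I will report less pain only if responding falls, nothing such as jumping replaces it, and movement is normal.

The evidence for this reversal is limited and comes from mice, and competition between the behaviors is only the likely explanation. I will plot shaking against licking for each rat and read the timelines to see whether it applies here.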